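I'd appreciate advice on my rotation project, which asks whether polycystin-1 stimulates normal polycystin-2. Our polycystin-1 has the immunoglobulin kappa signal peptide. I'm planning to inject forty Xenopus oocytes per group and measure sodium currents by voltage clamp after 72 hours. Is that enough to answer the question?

At 72 hours you would wrongly conclude that polycystin-2 doesn't conduct. Wild type stays undetectable through days 3–5 and needs a week. The faster F604P mutant would mislead you too: polycystin-1 boosts wild-type inward current but reduces the mutant's, probably because of the mutation, though dosing also differs.

Inject 90 ng of wild-type mRNA, with and without polycystin-1, and shake continuously. Require current above same-age water-injected controls that is suppressed by dominant-negative D643K at a 1:1 mRNA ratio. Make your comparison on day 7.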